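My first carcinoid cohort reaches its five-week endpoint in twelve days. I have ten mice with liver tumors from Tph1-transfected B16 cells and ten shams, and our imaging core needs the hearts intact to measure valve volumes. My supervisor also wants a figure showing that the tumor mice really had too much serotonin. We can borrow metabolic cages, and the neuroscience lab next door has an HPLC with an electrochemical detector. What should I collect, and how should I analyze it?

Collect urine, and build your figure around serotonin divided by creatinine. Clinical guidelines will point you toward 5-HIAA, but in these mice it can overlap with the shams even after the right valves have grown considerably. You could end up believing that a successful experiment had failed. One untested explanation is that mice send the surplus through glucuronidation instead of monoamine oxidase.

This week, run some sham urine to find your quantification limit and dilution, as you will be working with trace amounts in both groups. Try a few tumor samples for both serotonin and 5-HIAA as well. Results elsewhere are mixed and the supporting data are sparse, so see how your own line behaves.

For the final 24 hours, put one mouse in each metabolic cage, then get the urine straight into the freezer. Your ten per group may shrink to about seven after deaths, bad collections and unusable scans.

On assay day, thaw the tubes, give them ten minutes at 2,000 × g and 4°C, and lower the pH to 2–3. Ask your neighbors for a C18 column and measure unconjugated serotonin with a 50–5,000 nM standard curve. Measure creatinine on those same samples, then work out ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] for every mouse.

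Show tumor versus sham in one panel, and show the values against tricuspid and pulmonary volumes in another. Check that the left valves have escaped. Report 5-HIAA too, but don't let a flat result overrule the rest. If you want a threshold, set it from your shams and test it on your next cohort.

Avoid cardiac puncture in these animals, and don't count on peripheral blood, which has already passed through the lungs. Comparing those two sites takes extra mice. Finally, don't claim a dose response from a pooled correlation, and acknowledge that without urine from unmodified B16 controls, general tumor effects remain possible.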